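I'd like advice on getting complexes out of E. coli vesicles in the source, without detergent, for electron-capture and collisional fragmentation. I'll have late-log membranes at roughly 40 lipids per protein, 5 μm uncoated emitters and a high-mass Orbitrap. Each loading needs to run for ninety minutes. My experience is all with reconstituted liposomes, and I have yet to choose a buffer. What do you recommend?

You are moving from a sample that is mostly carrier to one crowded with cargo. Such a move can reduce the effort needed to free the cargo while making the suspension harder to keep stable.

With far less lipid around each protein, you probably don't need your accustomed strong superchargers. Aggregation is the threat to plan for, since a familiar glycerol-free mixture could give out before ninety minutes and cost you identifications.

Scale the supercharger down with the lipid ratio, and use 5% (v/v) plain glycerol in 500 mM ammonium acetate, at about 300 μg/mL protein. You will be used to removing it, but it protects these membranes and adds enough charge for release. Start near −160 V desolvation, with only 5 V in the collision cell for surveys, and confirm that it resolves more complexes than a glycerol-free portion.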